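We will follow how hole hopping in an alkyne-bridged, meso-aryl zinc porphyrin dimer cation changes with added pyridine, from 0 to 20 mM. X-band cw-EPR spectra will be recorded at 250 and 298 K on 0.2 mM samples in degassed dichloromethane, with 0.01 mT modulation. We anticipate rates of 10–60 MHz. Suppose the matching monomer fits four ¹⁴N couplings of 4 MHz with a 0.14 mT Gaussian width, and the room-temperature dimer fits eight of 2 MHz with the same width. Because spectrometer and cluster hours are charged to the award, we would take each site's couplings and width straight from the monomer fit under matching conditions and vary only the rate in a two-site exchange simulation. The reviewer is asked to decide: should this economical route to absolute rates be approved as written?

Pyridine coordination and temperature could both change the site couplings, but monomer fits under matching conditions address that. The halving from 4 to 2 MHz also supports transferring the nitrogen couplings to the dimer. Modulation of 0.01 mT is far below the linewidth, and degassed 0.2 mM samples should suffer little oxygen or collisional broadening.

The width needs more thought. In a meso-aryl porphyrin cation, a Gaussian width is likely to contain unresolved proton couplings. Hopping averages these just as it averages the nitrogens, whereas a simulation applying a fixed Gaussian leaves them untouched. If protons supplied all of the 0.14 mT, their contribution would fall by √2 to about 0.10 mT in the fast limit.

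Does the unchanged dimer width rule that out? It would if the dimer were independently known to be in the fast limit, but your anticipated rates are not that fast. Four nitrogens at 4 MHz give an rms frequency difference between sites of about 9 MHz. Taking 60 MHz as the one-way hopping rate, this leaves an average exchange broadening of roughly 2 MHz, or 0.08 mT, at full width. That is enough to mask the proton narrowing.

The same spectrum could therefore mean very fast exchange with a width that does not average, or finite exchange on top of a narrowed width. Your model allows only the first reading. Since the monomer width already accounts for the whole dimer width, it leaves no room for exchange broadening and would push the room-temperature rate toward an arbitrarily high value. Slower rates risk being biased too, even with convincing fits.

I would not approve this as written for absolute rates. I'm confident the ambiguity matters, although the size of any bias is unknown. Approval should require constraining the monomer's proton couplings, by ENDOR for example, and including them in the exchanging spin system, with only the residual width held fixed.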